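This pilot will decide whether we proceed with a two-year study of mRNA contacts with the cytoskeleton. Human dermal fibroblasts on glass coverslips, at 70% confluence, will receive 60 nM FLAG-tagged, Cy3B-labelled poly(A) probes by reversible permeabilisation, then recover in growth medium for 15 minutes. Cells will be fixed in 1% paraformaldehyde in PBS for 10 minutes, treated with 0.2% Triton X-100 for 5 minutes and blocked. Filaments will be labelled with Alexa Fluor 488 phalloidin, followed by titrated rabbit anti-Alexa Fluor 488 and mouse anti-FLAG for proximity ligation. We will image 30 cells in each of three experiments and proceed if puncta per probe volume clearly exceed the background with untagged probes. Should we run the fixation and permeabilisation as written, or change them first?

My first worry is that 1% paraformaldehyde for ten minutes is a light fixation, so I need to ask whether it preserves what this assay detects. The filament label is phalloidin, which makes the target F-actin. Microtubules can be poorly preserved by formaldehyde in PBS, but I am not measuring them here. Actin filaments, particularly the stress fibres of adherent fibroblasts, generally survive this treatment and bind phalloidin well.

Would another fixative be safer? Methanol disrupts phalloidin binding, so it could give me a false negative. Glutaraldehyde preserves fine actin better, but adds autofluorescence and can mask epitopes. More formaldehyde might retain more material, but proximity ligation needs antibodies and enzymes to reach the contacts, so heavier crosslinking is not an automatic gain.

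Next I consider the Triton. Detergent before fixation could strip soluble mRNA and let the remainder redistribute, but here it follows crosslinking, and 0.2% for five minutes is a routine exposure. Some loosely held RNA could still wash out, which might raise puncta per probe volume by shrinking the denominator. However, tagged and untagged probes receive the same treatment, so that loss alone should not create a difference between them. The Cy3B images will also reveal any gross loss. The earlier permeabilisation for delivery is followed by recovery, and is likewise shared by both groups.

That leaves what a positive result would mean. Untagged probes measure detection background, but actin and poly(A) RNA are both abundant, so some real puncta could reflect chance proximity. This limits the pilot to showing detectable proximity to F-actin, which is a reasonable threshold for proceeding, and no change of fixative would remove that limit.

I find no specific mismatch between this preparation and its target, while the alternatives bring risks of their own. I am fairly confident in the conditions, and would run the fixation and permeabilisation as written.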